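Staining for CD115 is intended to pick out macrophages among cells washed from a mouse's abdomen. Some apparent dendritic cells also bear this protein, so the macrophage count comes out high until a second stain separates them. Finding a marker on the desired cells never establishes its absence from their neighbours.

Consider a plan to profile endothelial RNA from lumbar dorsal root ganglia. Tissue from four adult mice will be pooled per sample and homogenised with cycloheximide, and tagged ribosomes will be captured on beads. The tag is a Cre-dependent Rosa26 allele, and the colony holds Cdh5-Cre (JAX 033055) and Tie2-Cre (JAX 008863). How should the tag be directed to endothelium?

Like CD115, the driver defines the sample, and every other cell it marks will contribute under the wrong name. Here the choice matters greatly. This Cdh5-Cre recombines in nearly all dorsal root and nodose sensory neurons, though not in sympathetic stellate neurons. A short spell of embryonic promoter activity is probably responsible. Neuronal ribosomes would reach the beads, and their transcripts could be mistaken for a specialisation of ganglion vessels.

Choose Tie2-Cre, which leaves dorsal root neurons unrecombined. Before collecting RNA, section ganglia from several untreated adults and stain for the tag, NeuN and an endothelial marker. Vessels should carry the tag and neurons should lack it. Because Tie2-Cre also reaches blood lineages, including macrophages, confirm that important transcripts lie in vessels by in situ hybridisation.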